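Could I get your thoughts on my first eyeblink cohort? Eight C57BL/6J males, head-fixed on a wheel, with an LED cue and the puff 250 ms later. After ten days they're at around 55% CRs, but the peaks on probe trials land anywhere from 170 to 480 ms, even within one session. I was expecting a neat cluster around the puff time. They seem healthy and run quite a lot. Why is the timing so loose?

My best bet is that they're still learning, with some running-related eyelid movement being scored as CRs. Reaching 55% is reasonable for a first cohort, and single-trial peaks always scatter more than published averages suggest.

I'd overlay each mouse's probe traces, plot amplitude against peak time, and look for three things:

1. Small, broad CRs have poorly defined peaks, so noise decides where the maximum falls. If the larger responses cluster near 250 to 300 ms, train for another five days or so and smooth lightly before finding peaks.
2. Small random lid movements, squints, grooming and spontaneous blinks can pass the usual 0.1 closure criterion, and they weigh more while real CRs are still infrequent. Watch the videos of the earliest and latest peaks, and exclude trials with an unstable eyelid in the 200 ms before the cue. Let them keep running, since it generally helps learning.
3. An early reaction to the LED can distort the response. If you see a bump starting within about 50 to 80 ms, especially one present on day one, dim the LED and score that component separately.

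Judge timing by each mouse's median and interquartile range, pooling 20 to 30 probe CRs across the last few sessions, because the range only describes your two oddest trials. If performance stalls, check that the puff still evokes a full blink and that the mice sit comfortably. Eyelid closure at puff time is a useful, steadier measure meanwhile.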